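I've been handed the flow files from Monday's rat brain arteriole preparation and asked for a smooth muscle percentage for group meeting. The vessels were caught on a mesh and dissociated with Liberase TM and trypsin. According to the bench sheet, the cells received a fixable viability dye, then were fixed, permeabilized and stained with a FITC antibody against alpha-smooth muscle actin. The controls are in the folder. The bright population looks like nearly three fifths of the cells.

What carries the FITC? If it were Griffonia simplicifolia lectin, I'd have an identity question, because that mouse brain endothelial marker can label smooth muscle and skip endothelium in these rat digests. Not every lab sees this, so I'd check it against CD31.

Here the dye is on an actin antibody, a standard smooth muscle stain, so the usual reading holds. I'll gate singlets that were viable at fixation, set the threshold from the controls, and report 100 times the actin-positive count divided by all viable singlets.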